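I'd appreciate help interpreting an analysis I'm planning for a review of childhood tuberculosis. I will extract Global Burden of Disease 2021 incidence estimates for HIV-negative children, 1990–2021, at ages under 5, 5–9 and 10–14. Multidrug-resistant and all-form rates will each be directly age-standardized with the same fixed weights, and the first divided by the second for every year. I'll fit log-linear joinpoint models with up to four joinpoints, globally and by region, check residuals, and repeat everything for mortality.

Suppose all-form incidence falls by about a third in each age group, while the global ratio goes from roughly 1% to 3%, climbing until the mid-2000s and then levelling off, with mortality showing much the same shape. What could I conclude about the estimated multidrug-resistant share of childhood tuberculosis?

You could conclude that the estimated multidrug-resistant share of tuberculosis in HIV-negative children roughly tripled, rising until the mid-2000s and then holding near 3%.

Standardization might seem capable of manufacturing that trend, since your ratio is an average of the three age-specific shares, each weighted by its standard weight times its all-form rate. To create a trend, however, those relative weights would have to shift substantially over time. Your standard weights are fixed and all-form incidence falls by about the same proportion at every age, so the mix barely moves. The rise reflects changes in the shares within age groups.

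It also amounts to more than a shrinking denominator. Three times the share of two-thirds the incidence means that the estimated multidrug-resistant rate roughly doubled between 1990 and 2021. A steady share in later years means that resistant and all-form incidence then moved in step. The mortality ratio tells a matching story for deaths, and your joinpoint models will date the slowdown and show how it differs between regions.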